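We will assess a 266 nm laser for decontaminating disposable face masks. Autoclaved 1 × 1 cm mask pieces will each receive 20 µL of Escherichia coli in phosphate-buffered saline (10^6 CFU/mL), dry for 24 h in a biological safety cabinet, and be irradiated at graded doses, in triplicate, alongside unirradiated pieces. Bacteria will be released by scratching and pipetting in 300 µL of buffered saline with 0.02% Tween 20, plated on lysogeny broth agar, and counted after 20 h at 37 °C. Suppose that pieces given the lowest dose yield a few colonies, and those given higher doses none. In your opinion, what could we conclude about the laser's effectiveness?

Let's start with how many cells we have. Twenty microlitres at 10^6 CFU/mL puts 20,000 CFU on each piece. If we plate 100 µL of the 300 µL eluate, perfect survival and recovery would give about 6,700 colonies.

Now we dry them for 24 hours in moving air. E. coli tolerates desiccation poorly, and PBS gives it concentrating salt with no protective protein or sugar. As a rough estimate, we could lose two to four logs before switching on the laser. That leaves about 70 colonies down to fewer than one, and cells retained in the fibres lower this further. To demonstrate even a three-log kill, we need around a thousand colonies' worth on the control plate, so we can afford less than one log of loss.

The unirradiated pieces will reveal that loss, but they cannot restore our measuring range. If they give ten colonies, then a few at the lowest dose and none above it support only about a one-log reduction. If they unexpectedly give thousands, the same pattern shows strong killing.

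So these plates alone cannot tell us how effective the laser is. Light at 266 nm is germicidal, but most likely our controls will also be sparse, with drying having done most of the killing. We should shorten drying to visible dryness, load roughly 10^6 to 10^7 CFU per piece, and confirm that at least 10^5 are recoverable. Then we report log reductions against time-matched unirradiated pieces, treating blank plates as below the detection limit.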